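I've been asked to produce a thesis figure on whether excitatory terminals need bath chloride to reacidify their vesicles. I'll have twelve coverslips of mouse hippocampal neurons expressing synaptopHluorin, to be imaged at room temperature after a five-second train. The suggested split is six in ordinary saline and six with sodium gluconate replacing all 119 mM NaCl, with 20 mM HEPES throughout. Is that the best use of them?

That split would mislead me. Even 20 mM HEPES makes vesicles in gluconate stall around pH 6.3 instead of 5.6, while chloride controls finish normally. Low chloride alone doesn't do that, so equal buffer isn't enough of a control. Gluconate might add buffering of its own, though its permeability or an action on the glutamate transporter could also explain it.

I need gluconate in 5 mM HEPES and methanesulfonate in 25 mM, each beside a chloride control with the same buffer. I'll add gluconate in 25 mM to display the stall. I'll switch baths just before imaging, select glutamatergic boutons, normalise to the train's end and fit the endpoint. For speed, I'll fit the signal protected from a post-train quench (pH 5.25, 45 mM MES replacing HEPES), checked against an unstimulated quench.

I expect complete but slower recovery in both key conditions. A plateau surviving in both, with retrieval intact and free calcium matched, would change my mind about a chloride requirement.

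I'll request enough extra coverslips for five groups and claim only what those two conditions share.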